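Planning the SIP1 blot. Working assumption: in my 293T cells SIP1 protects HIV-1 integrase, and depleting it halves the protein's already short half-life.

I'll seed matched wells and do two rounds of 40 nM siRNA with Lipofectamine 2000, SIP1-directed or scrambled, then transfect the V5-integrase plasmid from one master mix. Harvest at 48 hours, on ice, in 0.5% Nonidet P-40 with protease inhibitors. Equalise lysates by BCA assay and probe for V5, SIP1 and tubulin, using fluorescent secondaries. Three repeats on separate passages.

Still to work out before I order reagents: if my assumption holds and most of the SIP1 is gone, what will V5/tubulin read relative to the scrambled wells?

I'm measuring abundance, so I need to connect that to half-life. A short-lived protein should be near steady state at 48 hours, with its level equal to the synthesis rate divided by the degradation constant. Halving the half-life doubles that constant and halves the level, provided synthesis stays the same.

Could knockdown lower plasmid uptake or expression generally? Repeated lipofection stresses cells, but the scrambled wells get the same treatment and the same plasmid mix, while BCA and tubulin correct for differences in cell mass. Any bias would have to be specific to the SIP1 siRNA. SIP1 helps assemble spliceosomal snRNPs, so that is conceivable, but those particles are long-lived. Expression would need to fall by half to mimic the whole effect, which seems unlikely over these few days, whereas a 10% fall would only move the ratio from 0.50 to 0.45.

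If my assumption holds, I expect V5/tubulin to read about 0.5 relative to scrambled, perhaps slightly higher if residual SIP1 still gives some protection. Fluorescent detection should resolve that twofold drop, so I can order the reagents as planned.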